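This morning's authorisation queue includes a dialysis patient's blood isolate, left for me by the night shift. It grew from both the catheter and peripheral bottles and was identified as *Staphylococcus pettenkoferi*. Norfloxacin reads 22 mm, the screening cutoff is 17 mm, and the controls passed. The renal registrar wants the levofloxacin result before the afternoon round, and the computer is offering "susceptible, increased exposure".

That 22 mm is about 14 mm less than I expect from this species. Its zones are normally so wide, around 36 mm, that a levofloxacin-resistant isolate can shrink this far without crossing the genus cutoff. I will hold the computer's suggestion, set up a levofloxacin minimum inhibitory concentration, and tell the registrar it is pending. The evidence is too slight for me to declare resistance from the zone alone. If the value exceeds 1 mg/L, the EUCAST version 15 breakpoint, and a second method agrees, I will report resistant.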